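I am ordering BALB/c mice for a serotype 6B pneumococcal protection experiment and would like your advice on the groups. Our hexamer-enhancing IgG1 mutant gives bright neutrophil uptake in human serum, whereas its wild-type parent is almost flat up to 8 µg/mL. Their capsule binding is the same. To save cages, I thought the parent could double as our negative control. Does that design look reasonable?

Use an irrelevant IgG1 as the negative control, because your parent may protect. Human complement can make a wild-type antibody look inert even though it works with mouse complement. Before ordering, titrate both antibodies using human neutrophils and 2.5% BALB/c serum, with duplicate wells containing that serum heated at 56°C for 30 minutes. If the curves move closer together, plan for a smaller difference between groups. This pattern is known from just one antibody family, so test it by including the parent at the mutant's dose and at triple that dose.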